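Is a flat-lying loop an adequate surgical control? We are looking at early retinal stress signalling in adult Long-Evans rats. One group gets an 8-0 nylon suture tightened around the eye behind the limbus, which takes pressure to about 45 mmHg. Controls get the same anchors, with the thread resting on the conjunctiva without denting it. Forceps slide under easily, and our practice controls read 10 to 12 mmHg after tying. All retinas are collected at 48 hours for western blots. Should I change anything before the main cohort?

Your control is suitable, and you can keep tying it that way.

A flat loop causes trouble when it stays on a rat's eye for weeks. It appears to tighten slowly, and an eye that read normally after surgery can reach 20 mmHg or more by three to five weeks. Controls for those experiments need very loose loops with visible gaps, followed by weekly pressure checks. You collect your retinas at 48 hours, well before that rise would be expected, so the usual procedure serves your purpose.

1. Accustom the rats to the tonometer, and record awake baselines at a fixed time of day.
2. Write down what counts as an acceptable pressure in each group, and assign animals at random.
3. In both groups, thread the nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Keep anaesthesia, pain relief and eye drops the same.
4. For raised pressure, tighten the slipknot until forceps no longer pass easily. For controls, leave the thread flat with no indentation. Secure each with three simple throws, and check that these have not changed the fit.
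5. Take a reading two minutes after tying. Tight loops should give roughly 45 mmHg, and controls should be near baseline. A control that spikes has been overtightened and should be replaced, since the spike itself could trigger stress signalling.
6. Measure again, awake, on the next day and before collection.
7. Collect both groups at the same interval after surgery, run them together on your blots, and report any exclusions.

Your controls share the needle passes, the thread and the handling while remaining at normal pressure, which is the comparison you want. There is no need to delay the cohort for a pilot lasting several weeks.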